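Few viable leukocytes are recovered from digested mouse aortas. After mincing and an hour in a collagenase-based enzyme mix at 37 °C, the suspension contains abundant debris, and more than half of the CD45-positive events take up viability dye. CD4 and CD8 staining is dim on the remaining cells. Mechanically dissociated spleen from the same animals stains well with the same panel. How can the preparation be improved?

Overdigestion is the likeliest cause. Proteases in the mix can both damage cells and cleave CD4 and CD8, and the undigested spleen does not control for this. To check, split a spleen suspension three ways: on ice, at 37 °C in buffer, and at 37 °C in enzyme for an hour. Dim staining or death only with enzyme implicates the mix, while death in both warm samples implicates the buffer or incubation. If all three look good, focus on aortic handling.

For the next attempt, omit any dispase or trypsin and compare 30 and 45 minutes with gentle shaking. A standard mix is 450 U/mL collagenase I, 125 U/mL collagenase XI, 60 U/mL hyaluronidase and 60 U/mL DNase I, using 1 to 2 mL per aorta in HEPES-buffered HBSS with calcium and magnesium. If markers remain dim, change lots or try collagenase D at 1 to 2 mg/mL, which has low tryptic activity.

Slow or rough handling is the next suspect. Perfuse with cold buffer, keep aortas in medium on ice, and start digesting within about an hour. Remove fat and adjacent lymph nodes but keep the adventitia, where many T cells sit. Cut 1 to 2 mm pieces with sharp scissors instead of mincing finely. Stop digestion with cold medium containing 10% serum, pass through a 70 µm strainer, and spin at 400 g for five minutes. Skip red cell lysis after a good perfusion.

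Some of the dead events may also be elastin and lipid debris, which autofluoresces and binds antibodies. Use Fc block, an unstained aortic control and a cell-permeant nuclear dye to identify real cells. Avoid density gradients, which lose too many.

If recovery stays low, pool two or three aortas, as healthy vessels contain few T cells. If the epitopes remain weak, test other clones on digested spleen, or gate on CD90.2 and TCRβ and assess subsets in sections.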